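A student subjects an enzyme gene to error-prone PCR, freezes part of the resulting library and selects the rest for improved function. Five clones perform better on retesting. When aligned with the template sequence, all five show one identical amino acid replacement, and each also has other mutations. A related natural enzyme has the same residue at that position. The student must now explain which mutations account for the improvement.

Question 1. Do these observations show that the common replacement is beneficial?

They do not. Its effect is unknown, and the student should suspect that it was widespread before selection. A template subpopulation below roughly 15–20% can escape Sanger detection and then expand through an amplification or cloning bottleneck, as can an early polymerase error. Later errors make the descendants look unrelated. If a neutral replacement starts at frequency f, the chance that k winners all have it is f^k, or 59% for five winners at f = 0.9. The match to a natural enzyme does not distinguish this from real benefit. There is little evidence on how frequently libraries are skewed this way, so the student has to examine this one.

Question 2. What should be sequenced next, and how should it be interpreted?

The essential sample is about four random clones from the frozen library, grown on plates that demand only the plasmid. These estimate f, which another read of the template cannot do. The student should tabulate all mutations in both groups, count duplicate winners once, and watch for a silent change linked to the replacement, which would suggest one ancestor. Mutations appearing in both groups are probably library background.

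A negative result is weaker evidence. Since n clones reveal a variant with probability 1 − (1 − f)^n, four will miss one at 50% frequency only about 6% of the time, but one at 20% about 41% of the time. Demonstrating enrichment takes a larger sample.

Question 3. If the replacement proves to be background, how can the useful mutations be found?

The student should turn to the other changes, especially different ones that fall in one region or have a similar chemical character. Each candidate, and the common replacement, goes individually into a clonally purified, sequence-checked parent for comparison with that parent in fresh cells. Background can still affect function, so candidates that show no gain alone should also be assayed with the common replacement.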